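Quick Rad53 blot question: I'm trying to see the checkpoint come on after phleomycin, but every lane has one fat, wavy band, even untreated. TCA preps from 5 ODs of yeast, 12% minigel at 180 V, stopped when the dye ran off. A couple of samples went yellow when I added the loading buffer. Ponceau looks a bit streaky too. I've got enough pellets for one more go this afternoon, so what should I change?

Change the gel first. Rad53 is about 92 kDa, so on a 12% gel its phosphorylated forms stay squeezed together near the top. Use 7.5 or 8%, with fresh running buffer, at 80 V through the stack and then 100 to 120 V. Ignore the dye and keep going until the 50 kDa prestained marker is near the bottom.

The waves and streaks probably come from leftover TCA, which is what turned the dye yellow, perhaps with overloading too. After bead beating and pelleting the precipitate, remove the supernatant, spin again and take off the last drops. Wash with cold acetone and dry only briefly, since overdried pellets barely dissolve. Resuspend 5 ODs thoroughly in about 100 µl of sample buffer. If it goes yellow, add 1 M Tris base, a couple of microlitres at a time, until it stays blue. Heat for five minutes at 95°C, spin hard for five minutes and load only the supernatant. Start with 5 to 10 µl, or 0.25 to 0.5 OD, and put sample buffer in the empty lanes.

As these are your last pellets, run untreated and treated side by side at both loadings and freeze the remaining extract, which will cover several more gels. Include an MMS-treated extract if anyone has one. Wet transfer at 100 V for 60 to 90 minutes in the cold, check that the Ponceau lanes are straight, and take short exposures as well as long ones.

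You should see one tight band in untreated cells and a slower ladder or smear after damage. If the Ponceau is clean but the band is still fat, load less. If it is sharp but only the MMS control shifts, suspect the phleomycin treatment, and next time try fresh drug at about 5 to 50 µg/ml for one to two hours. Probing the same extracts for H2A phospho-S129 on a 15% gel would show whether damage signalling came on.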